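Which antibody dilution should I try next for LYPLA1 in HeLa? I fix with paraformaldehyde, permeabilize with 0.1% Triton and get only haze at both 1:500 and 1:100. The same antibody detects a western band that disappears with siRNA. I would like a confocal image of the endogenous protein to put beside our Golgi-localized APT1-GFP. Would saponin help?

Probably not, because the epitope is likely masked. Swap permeabilization for denaturing antigen retrieval. Soak fixed, quenched coverslips for 30 minutes in 5% SDS, 10 mM Tris base, 1 mM EDTA (pH 9.0), then heat them, submerged, at 95°C for 5 minutes. Cool, wash thoroughly, block overnight and stain.

Expect mainly mitochondria, so co-stain for TOM20. Your Golgi pattern appears to come from the GFP tag. Success varies between labs, so run siRNA cells under both treatments and trust only staining that vanishes on knockdown.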